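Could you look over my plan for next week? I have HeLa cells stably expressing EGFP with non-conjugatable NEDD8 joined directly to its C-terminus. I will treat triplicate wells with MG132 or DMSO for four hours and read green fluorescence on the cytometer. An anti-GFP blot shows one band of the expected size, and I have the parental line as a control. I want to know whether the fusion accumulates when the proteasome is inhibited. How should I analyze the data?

Your plan is sound, and the ordinary fold-change analysis will do.

Fluorescence becomes misleading when non-cleavable NEDD8 is attached directly to the N-terminus of GFP. That arrangement is nearly dark in mammalian cells and needs a spacer before cytometry can follow it. Your NEDD8 is at the C-terminus, where this loss of fluorescence has not been seen, so keep the construct you have.

1. Harvest the treated and control wells together. Include parental cells given the same treatments to measure autofluorescence.
2. Gate on live single cells, and hold the detector settings constant with all signals on scale.
3. Subtract the matching parental mean from each reporter mean.
4. Divide the corrected MG132 value by the corrected DMSO value.
5. Repeat on separate days, and report the average ratio with its spread across days.

A ratio reproducibly above one means that the fusion accumulates under proteasome inhibition. A ratio near one, provided your MG132 is active, means that little accumulates within those four hours.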